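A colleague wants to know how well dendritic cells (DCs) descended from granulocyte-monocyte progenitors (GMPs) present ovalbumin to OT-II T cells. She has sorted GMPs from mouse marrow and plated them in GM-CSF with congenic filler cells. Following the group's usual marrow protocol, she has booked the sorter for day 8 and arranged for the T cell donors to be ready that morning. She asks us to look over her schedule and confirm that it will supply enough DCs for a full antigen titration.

A day 8 assay would probably run short of DCs, and making up the numbers with all CD11c+ cells would mix in precursors and filler-derived cells. The T cell response would then say little about GMP-derived DCs. Her schedule suits monocyte-dendritic cell progenitors (MDPs), whose DC output peaks by about day 7. GMP output peaks after the second week, so the essential correction is to move both the sort and the T cell preparation into week three. Postponing until day 10 would not be enough.

We recommended the following procedure.

1. Check that the wells can last 21 days. A suitable input is 500–1,000 GMPs with 50,000 congenically marked marrow filler cells per well in 24- or 48-well plates.
2. Exchange half the medium for fresh GM-CSF medium every three to four days.
3. Count spare wells on days 7, 14, 17 and 21. Multiply live cells by the donor fraction and then by the DC fraction among donor cells. Schedule the assay by this yield, since purity can improve while numbers decline. Without such counts, book a day between 16 and 21.
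4. Pipette gently to recover floating and loosely attached cells, leaving the adherent macrophages.
5. Sort live, donor-marked, CD11c+ MHC II-high cells, excluding macrophage-like cells and MHC II-intermediate precursors.
6. Confirm on an aliquot that most are CD32b-positive, having checked that the CD16/32 block does not mask the stain. The congenic marker remains the proof of origin.
7. Divide the yield per well into the number of DCs the titration needs, and allow extra wells for sorting losses.

The timing rests on one laboratory's work with GM-CSF-conditioned medium, so her own counts should settle the date. If she later adds day 7 MDP-derived DCs as a comparator, any difference in presentation could reflect culture age as well as ancestry.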